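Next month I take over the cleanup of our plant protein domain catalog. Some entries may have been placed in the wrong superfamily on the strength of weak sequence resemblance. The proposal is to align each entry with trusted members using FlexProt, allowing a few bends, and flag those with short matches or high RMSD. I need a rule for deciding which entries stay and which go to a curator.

A misfiled entry is effectively a sequence-similar decoy, and FlexProt's bends can give it a reassuringly small RMSD. For distantly related domains, the bent figure is a weaker test of kinship than the rigid figure from the same matches. Capping the run at four bends doesn't remove that weakness.

I therefore need three things from each comparison: the list of N paired residues and the two untouched coordinate files. The per-fragment transforms can go. I'll overlay all paired Cα atoms in a single Kabsch superposition and put its RMSD into RMSD − mN. High scores will count against membership.

To fix m and the dividing line, I'll use trusted homologs and random unrelated pairs, screening out as many of the latter as I can while sparing at least 90% of the former. Separate superfamilies with sequence-similar decoys will provide the test.

A real relative with a large hinge motion could fail a single overlay, so the curator should look for that before removing anything. Entries scoring above the line will go to review.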